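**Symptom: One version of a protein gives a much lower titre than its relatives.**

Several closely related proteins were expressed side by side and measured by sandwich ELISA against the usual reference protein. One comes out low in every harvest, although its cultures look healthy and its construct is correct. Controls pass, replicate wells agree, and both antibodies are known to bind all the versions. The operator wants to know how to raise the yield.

Calibrate each variant against a purified sample of itself before changing production. An antibody pair can respond severalfold differently to related proteins, even when each antibody alone binds them equally. The detector must recognize captured protein, and capture may alter a distant epitope. That mechanism is unproven, and glycosylation may also affect access. A constant response difference preserves tight replicates, linear dilution and parallel curves, so none of these clears the assay.

1. Purify a little of each variant, using the same host and process as the samples.
2. Determine each concentration independently, for example by A280 with the appropriate extinction coefficient.
3. Dilute all variants in sample matrix on one plate. Fit four-parameter logistic curves and check parallelism.
4. Calculate r = apparent concentration against the shared standard / known concentration at each usable dilution.
5. Read each variant from its own curve. Keep the shared standard only if r is within your tolerance of one. Correct old values as reading / r only if r is constant across dilutions.
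6. Check recovery of known additions at about five levels over several days, aiming for roughly 80–120%.

If you cannot purify standards, compare the samples without antibodies, for example by stained-gel densitometry. Evidence is too thin to predict the size or direction of the error for a new protein, so never borrow a correction factor.

Samples containing two variants also need a specific assay. Without a target-specific antibody, capture both, mask the unwanted variant with an unlabelled antibody, wash, and add a labelled detector that recognizes both. The blocker must stay on the unwanted variant, leave the target quickly and compete with the detector, so some available antibody must distinguish them. Screen the complete binding sequence by biolayer interferometry. Titrate the blocker until the unwanted variant alone reads blank, then confirm target recovery at several mixing ratios.

Troubleshoot expression only if the shortfall remains.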